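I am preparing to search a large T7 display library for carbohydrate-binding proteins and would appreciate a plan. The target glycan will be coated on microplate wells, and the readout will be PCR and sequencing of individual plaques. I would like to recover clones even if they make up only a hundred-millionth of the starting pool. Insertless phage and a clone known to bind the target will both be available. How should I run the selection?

Allow at least six rounds. In T7 panning on mucin, a fucose-binding clone that rare takes six or more to reach about 10%. After the usual three or four, picked plaques would almost certainly miss it.

Start by diluting your known binder into insertless phage at several ratios, including one in 10⁸. Pan these mixtures exactly as you will the library, follow the binder by plaque PCR after each round, and record when it reaches about 10%. If it never shows up, review coating, washing and elution before going further.

For a workable protocol, use T7Select 10-3b with about 3,000 copies of each clone. Bind overnight at 4°C in the first round and for two hours at 37°C afterward, shaking at 100 rpm from round six. Switch between 3% BSA and 5% skim milk as blocker every two rounds. Wash six times with Tween-containing buffer and three times without. Elute for an hour at 37°C with the target's component monosaccharides or the polysaccharide itself, then amplify for the next round.

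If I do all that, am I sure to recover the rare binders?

No. Eight rounds does recover real mucin, starch and levan binders from a metagenomic library. But the rate comes from one lectin on one ligand and isn't established for others, and even a fast control can't show that unknown binders will keep pace. A few clones typically dominate by the end, and it isn't established whether others are lost along the way.

Look for recurring insert sizes and confirm them by sequencing. Then test each hit as a purified protein, because some enriched clones show no detectable binding and the eluting sugar doesn't reliably predict specificity. Keep going through negative early plaques, and run eight rounds, or more if your control requires them.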